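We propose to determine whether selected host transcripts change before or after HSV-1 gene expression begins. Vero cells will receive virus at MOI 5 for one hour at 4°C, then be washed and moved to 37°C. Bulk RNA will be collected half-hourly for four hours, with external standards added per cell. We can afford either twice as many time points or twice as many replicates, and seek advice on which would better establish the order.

Host shutoff could distort normalization, but the external standards provide for that. My concern is that the design fixes the timing of an upstream event in order to resolve downstream ones. When each member of a population adds its own lag, the average is smeared, and sampling it more often or more precisely only describes the smear better.

Here the cold step aligns entry, while the middle half of cells can be expected to begin expression over nearly an hour. A large host response in the earliest cells could become detectable before viral RNA reaches half its maximum, and be reported as preceding an event that it follows in every cell.

Neither purchase should come first. Nor would I pursue tighter entry, because even genomes delivered to nuclei together are expressed at scattered times, probably owing to events after arrival. Revise the infection so that cells go rapidly from the cold to 39°C and stay there, the change known to narrow onset most. Increase the MOI to about 20, which at 37°C cuts the first-to-median interval from roughly 70 to 40 minutes while leaving the middle half much as it was. These benefits rest mainly on a heat-responsive reporter, so pilot them with a native viral gene. Then spend the spare budget on time-matched 39°C mocks, since heat alters host transcription, adding time points only if the pilot's spread justifies them.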